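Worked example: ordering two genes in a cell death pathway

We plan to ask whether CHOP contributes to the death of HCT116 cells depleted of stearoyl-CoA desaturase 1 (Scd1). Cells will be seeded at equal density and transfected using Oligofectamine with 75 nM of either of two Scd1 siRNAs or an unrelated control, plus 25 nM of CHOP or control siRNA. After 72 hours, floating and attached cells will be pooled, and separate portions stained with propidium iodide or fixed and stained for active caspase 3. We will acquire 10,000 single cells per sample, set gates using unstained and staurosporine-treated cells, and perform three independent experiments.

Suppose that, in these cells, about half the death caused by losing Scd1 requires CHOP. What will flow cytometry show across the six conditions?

I expect losing Scd1 to shift membrane lipids toward saturation, provoke ER stress and induce CHOP, so removing CHOP should spare some cells. Before predicting numbers, I need to consider whether the transfection could imitate that rescue.

The CHOP siRNA could compete with the Scd1 siRNA for delivery or Argonaute loading. But every well receives 100 nM in total, and the Scd1-only comparison already contains 25 nM of control siRNA. A false rescue would require the CHOP duplex to compete so much better than that control that, as a quarter of the mixture, it restored enough Scd1 to halve the death caused by both Scd1 sequences. That is possible but unlikely, and an Scd1 blot in the single and double knockdowns would check it.

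I also wonder whether the readouts will capture the full effect. Pooling floating and attached cells avoids the major loss of dead cells, although completely fragmented ones will be missed. Incomplete CHOP knockdown would leave some CHOP-dependent death, so the observed rescue may be a little under half. Neither should erase an effect of this size.

I therefore expect low death with control plus control siRNA, and about the same with control plus CHOP siRNA. Each Scd1 siRNA plus control should raise both propidium iodide and active caspase 3 positivity, and each Scd1 siRNA plus CHOP siRNA should give an intermediate value. As rough illustrations, if the two baseline conditions show 5% dead cells and the two Scd1 knockdowns show 35% and 45%, the corresponding double knockdowns should show about 20% and 25%, or slightly more. It is the excess over background that halves. The two stains should follow the same pattern without matching exactly, since caspase activation precedes membrane failure. This partial rescue would support CHOP contributing to death downstream of Scd1 loss.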